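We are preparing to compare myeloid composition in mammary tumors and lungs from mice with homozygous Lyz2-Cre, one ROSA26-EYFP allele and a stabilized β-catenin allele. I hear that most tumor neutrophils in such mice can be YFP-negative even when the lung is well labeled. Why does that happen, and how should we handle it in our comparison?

The cause is unsettled. The cells may never have recombined the reporter, or may have lost YFP through damage in the tumor or during dissociation. The pattern itself holds in at least one model: about a fifth of tumor neutrophils are labeled, fewer than in lung, as are half of tumor monocytes and macrophages and nearly all alveolar macrophages. Reports differ between labs, so check about three mice per genotype at endpoint against Cre-negative tumor-bearing controls. Compare your organs using surface-marker gates, and score YFP separately within each.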